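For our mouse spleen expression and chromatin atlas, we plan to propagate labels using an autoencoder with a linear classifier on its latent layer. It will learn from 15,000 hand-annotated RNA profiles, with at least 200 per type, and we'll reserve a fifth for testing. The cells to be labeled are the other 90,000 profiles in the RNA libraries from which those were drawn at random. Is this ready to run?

People will ask whether rare types have enough examples, but 200 apiece is a reasonable supply.

Your design does let labeled cells shape a space into which unlabeled cells must fit. That can backfire when the two are measured differently. In transfer from RNA to ATAC, an added classifier usually brings no gain and can reduce accuracy, probably because chromatin profiles don't follow the boundaries drawn for transcripts.

That requires a systematic difference between the cells that teach and the cells that receive. Yours are random portions of the same RNA libraries, and the atlas's chromatin data never enter this step. There is no alignment between modalities to damage, and your reserved cells represent exactly the population to be labeled. This is ordinary supervised classification, so train with the classifier, report performance on the reserved fifth, and label the remainder as planned.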